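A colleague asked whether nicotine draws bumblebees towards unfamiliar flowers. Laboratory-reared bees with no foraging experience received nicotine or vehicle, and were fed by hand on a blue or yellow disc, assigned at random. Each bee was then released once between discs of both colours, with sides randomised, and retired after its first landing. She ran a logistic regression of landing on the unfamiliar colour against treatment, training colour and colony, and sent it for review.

The regression is appropriate. When animals choose repeatedly, their recent choices become both habitual and familiar, so a drug that weakens repetition can hide reduced exploration. Such data need a decaying choice trace with treatment effects on its weight and update rate. Here, however, each bee chose once, and the experimenter assigned which colour was familiar. There is no choice history to model. She should keep her analysis and report the treatment odds ratio, with its confidence interval, as the effect on preference for an unfamiliar colour.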